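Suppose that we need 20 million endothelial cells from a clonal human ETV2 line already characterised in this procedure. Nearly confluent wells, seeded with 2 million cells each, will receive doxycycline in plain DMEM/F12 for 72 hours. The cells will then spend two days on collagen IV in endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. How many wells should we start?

Variation between serum lots often upsets such estimates, but neither stage uses serum. What catches the eye is a general-purpose supplement, which may bring a signal that hinders conversion. Standard B-27 contains insulin, and insulin during ETV2 induction lowers purity, by an uncertain mechanism.

For that to happen, it must be present while the cells are being induced. Here it arrives afterwards, when a dense culture in plain, insulin-free medium is already over 95% CD31+CD144+. At that stage this supplemented medium is the recommended way to gain numbers, giving about 99% purity and four cells per starting stem cell. Each well should thus supply about 8 million, so start three and keep the B-27.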